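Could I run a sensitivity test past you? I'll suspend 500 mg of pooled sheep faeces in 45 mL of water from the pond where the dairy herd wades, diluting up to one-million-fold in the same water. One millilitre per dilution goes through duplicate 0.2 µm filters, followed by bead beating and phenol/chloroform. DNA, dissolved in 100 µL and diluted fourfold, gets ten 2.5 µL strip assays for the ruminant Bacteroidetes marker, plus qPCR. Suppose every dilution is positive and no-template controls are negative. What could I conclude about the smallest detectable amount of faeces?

The interpretation depends on whether the added sheep faeces is the only source of marker. The starting suspension contains about 11 mg/mL, so at a million-fold dilution each filter receives about 11 ng. Each assay uses 2.5 µL of an effective 400 µL, or 1/160 of the extract, corresponding to about 70 pg of faeces. At a rough 10^8 to 10^9 marker copies per gram, that is only about 0.01 to 0.1 copy per reaction, even with perfect recovery. Consistent positives would be surprising from the sheep material alone.

The diluent offers a much larger source. Cattle are ruminants and shed the same marker, and every filter receives about 1 mL of their pond water regardless of dilution. For scale, just 1 kg of dung dispersed in 1,000 cubic metres gives 1 µg/mL, about ninety times the sheep contribution at the last step. A wading herd could easily exceed that. The sheep signal would therefore fall while the cattle signal stayed constant.

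No-template controls cannot expose this because they contain no pond water. The qPCR detects the same marker, so its agreement would not identify the source either, although copy numbers levelling off across dilutions would reveal the background. Contaminated extraction materials could have a similar effect, but are much less likely than the pond.

No smallest detectable amount can be assigned from this result, and in particular it would not demonstrate detection of 11 ng per filter. The high-dilution positives most likely come from the dairy herd. The series should be repeated in water shown to be marker-free, with unspiked water and filter blanks carried through extraction, and continued until detection fails. The limit is then the lowest amount meeting a chosen detection rate, such as 95%. Testing unspiked pond water would confirm the background, but subtracting it cannot rescue a yes-or-no strip result.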